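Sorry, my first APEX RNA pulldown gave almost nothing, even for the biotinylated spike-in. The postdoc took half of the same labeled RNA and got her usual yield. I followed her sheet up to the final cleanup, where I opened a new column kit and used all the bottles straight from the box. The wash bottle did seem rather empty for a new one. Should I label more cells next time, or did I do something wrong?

Most likely the wash buffer was missing its ethanol. Many kits ship it as a concentrate, which is why the bottle looks underfilled, and without ethanol it washes your RNA off the column. It's a very common slip, and protocol sheets often omit the step. You don't need more cells, since the postdoc's half shows that the labeled RNA was fine.

Here is what I'd do next:

1. Read the bottle label and ask whether anyone added ethanol. If not, add the stated amount of 96 to 100% ethanol, avoiding denatured alcohol. It is often four volumes per volume of concentrate, but follow your label and reduce it proportionally for what you used. Mix, then tick and date the cap. Check whether the other bottles need additions too.

2. If you still have the column flow-through and washes, freeze them, because your RNA may be there. You can try recovering it on a fresh column after adding binding buffer and ethanol in the kit's proportions. Eluting the old column again is unlikely to help.

3. Test the corrected kit with about 1 µg of spare RNA, measuring the total amount before and after. You should get roughly 70% or more back.

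4. Repeat the pulldown with leftover labeled RNA, or label the same number of cells again. Keep every supernatant and wash until you have the result. The postdoc may also have enough of her eluate to keep you going.

If ethanol had already been added, check whether you included the separate alcohol addition before loading the column, and whether the new kit is the same type as hers, since binding ratios and size cutoffs differ. If the original buffers pass the test unchanged, run the spike alone alongside her, measuring it in the bead supernatant and after cleanup. Spike left in the supernatant means capture failed, while spike missing from both points to release from the beads or degradation.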